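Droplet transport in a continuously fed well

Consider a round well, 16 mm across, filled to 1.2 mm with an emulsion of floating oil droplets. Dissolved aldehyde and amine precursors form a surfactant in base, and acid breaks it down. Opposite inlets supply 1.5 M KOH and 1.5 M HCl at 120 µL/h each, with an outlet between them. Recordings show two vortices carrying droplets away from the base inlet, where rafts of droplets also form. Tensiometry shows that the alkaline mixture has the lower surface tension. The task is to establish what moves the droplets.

The detail that matters is the use of molar feeds in a layer over a millimetre deep. Their densities are roughly 1.07 and 1.02 g/mL, and such feeds can produce paired vortices with no surfactant formation. Flow away from the base therefore does not identify Marangoni driving.

1. Estimate the competing speeds from depth h, width L, viscosity μ and feed rate Q. Pumping, Q/(hL), gives about 2 µm/s. Buoyancy, Δρgh³/(48μL), gives about 1 mm/s before dilution. Surface tension gives Δγh/(4μL), but treat Δγ from separate solutions as an upper bound, since the difference in the well may be far smaller. Do not reject buoyancy on direction. A single overturning cell sends surface liquid toward the denser feed, but may misrepresent a round, drained well with two dense feeds.

2. Keeping both feeds, the depth and the feed rate fixed, omit the aldehyde and then, in a separate run, the amine. This is the most informative step. Whatever survives both omissions does not require the product surfactant.

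3. Swap the inlets to check that the pattern follows the solutions.

4. Replace each feed with water, then both. Water alone may produce lobes of flow. Because this removes chemistry and density contrast together, it cannot distinguish them.

5. Score circulation and clustering separately in every run. Map flow by particle image velocimetry, averaged over about two minutes, and record where rafts gather and disperse. If vortices persist while rafts vanish, credit the feeds with circulation and the surfactant with clustering. Compare speeds too, because the surfactant may still contribute to the flow.

6. Test buoyancy directly. It remains unproven, since the omissions leave neutralisation heat, salt gradients and any emulsifier in place. Match the densities of both feeds and the bath, or reverse the contrast, using an additive with little surface activity. Buoyant flow should weaken or reverse.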